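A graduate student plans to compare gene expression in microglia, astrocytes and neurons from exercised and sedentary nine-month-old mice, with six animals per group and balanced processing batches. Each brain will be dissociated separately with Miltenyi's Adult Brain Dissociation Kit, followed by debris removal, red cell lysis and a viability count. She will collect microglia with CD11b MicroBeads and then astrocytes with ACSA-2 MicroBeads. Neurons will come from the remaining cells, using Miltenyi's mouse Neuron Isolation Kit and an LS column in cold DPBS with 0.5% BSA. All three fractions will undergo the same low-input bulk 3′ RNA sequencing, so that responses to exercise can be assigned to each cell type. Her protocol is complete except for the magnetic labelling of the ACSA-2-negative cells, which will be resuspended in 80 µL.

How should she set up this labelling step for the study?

The Neuron Isolation Kit labels the cells she wants to discard. Biotinylated antibodies coat non-neuronal cells, anti-biotin beads hold them on the column, and whatever flows through is called neurons. Too little labelling therefore costs purity, while nonspecific labelling costs neurons.

It is tempting to add more antibody or incubate longer, since stray glia could make a glial response to exercise look neuronal. However, once a cell carries enough beads to be retained, further label achieves nothing. Background binding can keep rising, and fragile adult neurons deteriorate while they wait. These cells have already been through two separations, so a longer incubation risks losing neurons for little gain. Nor will it remove free RNA or cells that lack the targeted antigens.

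Could the standard dose be too small? It covers up to ten million cells, and one adult brain should yield fewer after debris removal and two depletions. Scaling down would also be a mistake, because binding in a short incubation depends on concentration. Leftover CD11b or ACSA-2 beads are harmless here, as they help retain unwanted cells, and balanced batches already guard against processing day masquerading as exercise.

What remains uncertain is the composition of the flow-through, whose reported purity differs between laboratories. Adult neurons survive dissociation poorly, so even a small escape of other cells could supply much of its RNA. I am fairly confident in the standard labelling conditions, but less sure of the purity they will deliver at nine months.

She should add 20 µL of Non-Neuronal Cell Biotin-Antibody Cocktail to the 80 µL, mix gently and incubate for five minutes at 2 to 8 °C. She should then wash and spin as the kit directs, resuspend in 80 µL of cold buffer, and add 20 µL of Anti-Biotin MicroBeads for ten minutes at the same temperature. After bringing the volume to 500 µL, she can load the rinsed LS column and collect the flow-through and washes.

Before committing the twelve study animals, she should run one spare, age-matched brain through the whole sequence and compare input with flow-through by qPCR for Snap25, Plp1, Cldn5, Aqp4 and Cx3cr1. Unless Snap25 is clearly enriched and the others strongly depleted, changes in that fraction cannot safely be assigned to neurons.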